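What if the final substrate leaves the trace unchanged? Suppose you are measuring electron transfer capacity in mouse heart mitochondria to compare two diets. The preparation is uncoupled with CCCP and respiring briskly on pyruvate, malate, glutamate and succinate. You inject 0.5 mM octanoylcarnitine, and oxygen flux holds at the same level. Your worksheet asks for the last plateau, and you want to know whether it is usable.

Enter the last plateau as capacity on the substrates supplied. Octanoylcarnitine after uncoupling is a concern in permeabilized human blood mononuclear cells and platelets, where it may lower flux and is best moved to a parallel, ADP-stimulated run. Your chamber holds mouse heart mitochondria. Once these are uncoupled on NADH-linked substrates plus succinate, the addition gives no extra flux and is not known to cause inhibition, so a flat trace is normal. Keep the same injection order for the remaining animals in both diet groups.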